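Every negative result contains a decision about when to stop looking. If quick cases set that limit, slow ones get recorded as incapable.

Enzymologists test whether an inhibitor binds permanently by diluting the mixture and watching for activity to return. Some compounds let go after an hour's incubation but hold fast after twelve, probably because the lasting bond forms long after the first contact. The short test labels them reversible.

Immunologists growing dendritic cells from mouse marrow usually harvest at one week. That suits one type of progenitor, while another, probably taking a longer developmental route, peaks after the second week and appears unproductive. In both fields, "not yet" is written down as "never".

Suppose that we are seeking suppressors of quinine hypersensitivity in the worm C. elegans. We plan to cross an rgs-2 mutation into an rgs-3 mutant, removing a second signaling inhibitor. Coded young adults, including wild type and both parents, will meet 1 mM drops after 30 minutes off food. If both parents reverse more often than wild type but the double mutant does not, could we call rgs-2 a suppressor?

The claim would rest on a new case missing a deadline met by familiar ones, which a longer lag explains equally well. The parents resemble the fast inhibitors and early progenitors, and the double mutant their slow counterparts. We would be announcing suppression of a trait that had only been postponed.

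The particulars have to come from the worms. Single mutants change from poor avoiders to hypersensitive ones by 30 minutes off food, whereas the double takes 45 to 60. Excess signaling probably blocks the sensory neurons' output until hunger damps it, and a larger excess would take longer to subside.

Before claiming suppression, test all four genotypes at 10, 30, 45 and 60 minutes, with new animals each time. Use buffer, 1 mM quinine to reveal hypersensitivity and 10 mM to reveal failure. Subtract the time-matched wild-type response, which itself falls with hunger, and compare the whole curves.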